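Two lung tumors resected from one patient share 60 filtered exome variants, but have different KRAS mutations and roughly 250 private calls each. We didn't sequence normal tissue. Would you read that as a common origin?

No, I'd favor two independent primaries. KRAS mutations usually arise early and persist throughout a tumor's descendants, so different ones argue against common origin. Sixty shared calls could easily be rare inherited variants that survived population filtering, plus recurrent artifacts.

The best test is to sequence a normal and recall both tumors against it. Blood works, as does uninvolved lung or a negative lymph node from the resection blocks. If an exome is too expensive, genotype just the 60 shared sites. I'd expect nearly all the real variants to appear in the normal.

Meanwhile, check those calls against current gnomAD exomes and genomes and any ancestry-matched panel, since even common alleles can be missing from an older or single database. Look for them in unrelated samples from the same pipeline, and inspect both KRAS sites in both tumors for low-level reads. Comparing copy number breakpoints and having a pathologist compare histology also helps, especially if no normal is available.

Several convincing shared passenger mutations absent from a well-covered normal would change my mind, whereas a single shared hotspot can be coincidence. If this affects staging or treatment, take it to the tumor board for confirmation with a clinically validated assay, since separate primaries and intrapulmonary metastases are managed differently.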